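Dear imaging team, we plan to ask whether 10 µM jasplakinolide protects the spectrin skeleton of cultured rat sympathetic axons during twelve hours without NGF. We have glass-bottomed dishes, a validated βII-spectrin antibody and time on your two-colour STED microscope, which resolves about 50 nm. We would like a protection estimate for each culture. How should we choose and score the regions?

Resolution is the usual concern, but 50 nm is ample for a repeat of about 190 nm.

The harder matter is that your one stain would both reveal the axon and report its condition. When damage weakens such a signal, the worst cases drop out of the denominator. Immunologists meet this when receptor-binding probes miss impaired T cells in tumors, probably because their receptors are too sparse or bind too weakly, and the functional fraction comes out inflated.

Here, any axon stretch lacking spectrin would go unscored, and you would overestimate protection. In mouse sensory axons, this dose keeps most regions periodic but leaves some bare, for reasons unknown, whereas NGF withdrawal disorders spectrin without reducing coverage. For rat sympathetic axons this is only a suspicion, so build in the check.

Run drug and vehicle, each with and without NGF. Co-stain βIII-tubulin and choose unbundled axons in that channel alone. Start distally and confirm the zone in healthy controls, since limited mouse data show weaker periodicity near cell bodies. Report periodicity by autocorrelation and, separately, the fraction of tubulin centerline that carries spectrin. If your neurons share the effect, drug with NGF should give lower coverage than vehicle with NGF, with tubulin continuous across the gaps.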